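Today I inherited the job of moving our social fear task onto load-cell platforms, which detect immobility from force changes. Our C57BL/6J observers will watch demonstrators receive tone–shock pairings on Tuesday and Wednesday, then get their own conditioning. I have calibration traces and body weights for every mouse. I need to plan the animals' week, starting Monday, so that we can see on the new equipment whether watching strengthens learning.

I must keep observers with their familiar cagemates before Tuesday and overnight between sessions. Giving each its own cage on Monday would simplify platform assignments and might heighten social interest, but even that much isolation weakens later fear acquisition in this strain. A load cell will register the reduced freezing just as a camera would. I will separate them only for procedures, including about 15 minutes before their own conditioning. The evidence is limited, so if I need the cost on our rig, I will cross housing with observation and test the interaction.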